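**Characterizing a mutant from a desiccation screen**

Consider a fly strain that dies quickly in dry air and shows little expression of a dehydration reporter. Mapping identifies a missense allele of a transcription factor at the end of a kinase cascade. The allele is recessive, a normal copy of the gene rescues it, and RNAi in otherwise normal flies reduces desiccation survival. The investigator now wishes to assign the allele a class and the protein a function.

These observations fit an inactive protein, but they also fit a repressor that signaling can no longer convert into an activator. Either defect prevents induction and shortens survival. To separate them, knock down the gene in the mutant, with wild-type and vector controls. Recovery of the reporter reveals a harmful activity despite recessive inheritance. Loss of function is appropriate when verified knockdown reverts nothing and the allele is never worse than a null. Establish normal function by comparing endogenous targets in nulls and wild type, in humid and in dry air.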